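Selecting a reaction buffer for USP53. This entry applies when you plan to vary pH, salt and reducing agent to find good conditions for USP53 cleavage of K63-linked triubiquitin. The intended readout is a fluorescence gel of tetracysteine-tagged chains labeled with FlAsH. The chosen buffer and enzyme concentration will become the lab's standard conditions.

A quick screen could pick the buffer that best suits the labeled substrate and prescribe more enzyme than native chains need. FlAsH labeling impairs triubiquitin cleavage by the USP54 catalytic domain, which is reason to check USP53 without presuming that it behaves alike.

1. Digest labeled, tag-only and native chains in the starting buffer at identical concentrations, and follow them over time with Coomassie. The tag-only reaction separates effects of tagging from effects of labeling.

2. Keep the FlAsH batch if the rates agree. If it lags, set it aside without adding enzyme, since it reads low whether attached or leftover dye is at fault.

3. Replace a lagging batch with chains carrying a single C-terminal cysteine on the proximal ubiquitin. Label with 1.1 equivalents of TAMRA–maleimide in PBS plus 1 mM TCEP for one hour at room temperature. USP53 cleaves this substrate.

4. Add 5 mM DTT to quench, remove spare dye by dialysis and size exclusion, and repeat step 1, because every label needs its own check.

5. Screen buffers on the accepted substrate, and adopt the best one in which labeled and native chains still agree.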